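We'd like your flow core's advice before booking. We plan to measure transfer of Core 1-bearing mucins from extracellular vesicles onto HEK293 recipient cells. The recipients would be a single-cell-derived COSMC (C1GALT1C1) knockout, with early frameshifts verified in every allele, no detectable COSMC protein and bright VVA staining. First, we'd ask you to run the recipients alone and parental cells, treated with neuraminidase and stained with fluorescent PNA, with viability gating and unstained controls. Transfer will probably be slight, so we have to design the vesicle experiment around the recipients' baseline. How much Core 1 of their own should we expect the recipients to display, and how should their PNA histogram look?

With a clonal line, frameshifts in every allele and no detectable protein, I'm not worried about surviving COSMC or a wild-type subpopulation. But COSMC is the chaperone, and the enzyme that makes Core 1, C1GALT1, is still being translated. A zero baseline assumes that essentially none of it folds and reaches the Golgi unaided, which is a stronger claim than saying that most activity is lost.

How much escape would matter? Suppose parental cells display a few million Core 1 sites after desialylation. Just one percent of that is tens of thousands per cell, readily visible by flow, and a little active enzyme can modify many substrates. Bright VVA doesn't exclude this, because 99 percent Tn looks the same as 100 percent. By comparison, a hundred retained vesicles carrying a hundred Core 1 glycans each would add only ten thousand sites. These figures are illustrative, but they show how a small leak could equal your whole transfer signal.

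Neuraminidase will expose any residual Core 1 that was sialylated. It also uncovers galactose on other glycans that PNA can bind weakly, and unstained cells measure neither contribution. Adsorbed serum glycoproteins could add a little, though I'd expect less from them after washing.

I therefore expect low but real endogenous Core 1, with the whole PNA peak shifted above unstained cells while remaining well below parental, perhaps by one to two orders of magnitude. I'm fairly confident of a shift, less sure how much will be true Core 1, and the magnitude is a guess.

For the first booking, I'd add a C1GALT1 knockout, treated and stained identically, to establish the actual floor. If your COSMC knockout sits above it, use the C1GALT1 knockout as the recipient for the vesicle experiment.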